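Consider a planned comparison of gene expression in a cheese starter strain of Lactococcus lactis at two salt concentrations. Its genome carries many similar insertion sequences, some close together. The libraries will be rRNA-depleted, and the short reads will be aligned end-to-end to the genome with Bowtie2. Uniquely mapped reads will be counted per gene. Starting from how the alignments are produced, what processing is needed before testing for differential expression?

A false intron requires an aligner that can split a read across one. STAR and HISAT2 can, and they report spurious introns between nearby similar repeats, probably because splitting improves the score. Such junctions can look canonical and recur, so spliced alignments are screened with EASTR for flanking similarity and genomic copy number.

Here, Bowtie2 aligns each read without splicing. It therefore produces no junctions, whatever the repeat content or library preparation, and there is nothing to screen. Count the uniquely mapped reads and test the salt effect as planned.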